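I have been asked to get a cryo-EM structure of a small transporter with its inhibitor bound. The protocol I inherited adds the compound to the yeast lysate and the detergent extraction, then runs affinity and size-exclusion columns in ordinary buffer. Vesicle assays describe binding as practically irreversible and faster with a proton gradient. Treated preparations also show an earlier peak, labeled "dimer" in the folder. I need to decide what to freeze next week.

Those kinetics describe energized membranes, so my pocket could be empty after drug-free columns. Purified transporter may still bind without a gradient. I will therefore dose after purification, starting with 100 µM inhibitor, in molar excess, for two hours on ice.

That early peak proves neither binding nor dimerization. It could contain a captured yeast complex, so I will run a gel and search mass spectrometry data against the host proteome.

Since results vary between labs, I will freeze samples with and without the late dose and compare their pocket density.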